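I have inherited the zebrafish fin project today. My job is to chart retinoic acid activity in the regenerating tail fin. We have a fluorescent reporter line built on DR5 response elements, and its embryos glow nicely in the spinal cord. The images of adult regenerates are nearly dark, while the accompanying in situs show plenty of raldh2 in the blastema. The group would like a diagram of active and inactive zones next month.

I cannot label anything inactive yet, because glowing spinal cord does not establish sensitivity in fin. In the late chick tailbud, the DR5 target RARβ underreports signalling that the DR1/DR2 target Crabp2 reveals. My reporter could have a similar gap.

I will stain regenerates for several targets with different response elements, trying the crabp2 genes as candidates. I will treat matched fish with vehicle, receptor antagonists or a synthesis inhibitor, and develop their stains together. Only targets whose blastema staining drops under blockade will go into my diagram.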